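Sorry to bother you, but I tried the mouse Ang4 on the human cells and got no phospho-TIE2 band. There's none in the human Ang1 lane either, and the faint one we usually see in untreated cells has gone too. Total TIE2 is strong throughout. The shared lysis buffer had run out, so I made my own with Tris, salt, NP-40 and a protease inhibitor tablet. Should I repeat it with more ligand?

No, keep the ligand dose the same, because the likely culprit is the buffer. Your recipe has no phosphatase inhibitors, and a standard protease tablet doesn't supply them. Phosphatases stay active in NP-40 and strip TIE2 after lysis, which explains why the Ang1 and basal signals both vanished while total TIE2 stayed strong. It's an easy thing to miss, and it means this run can't tell you whether Ang4 worked.

Remake the buffer with 1 mM activated sodium orthovanadate, added just before use. That's the essential one for phosphotyrosine. Include 10 mM sodium fluoride and 1 mM EDTA, and compare with the shared recipe for anything else. Borrow activated vanadate if you can. Otherwise, adjust a 100 to 200 mM stock to pH 10, boil until colourless, cool, and repeat until the pH holds, then freeze aliquots. A commercial cocktail covering tyrosine phosphatases, such as PhosSTOP, also works.

You'll need fresh cells, since adding inhibitors to the old lysates won't restore the phosphate. Repeat untreated, human Ang1 and mouse Ang4 as before, rinse in ice-cold PBS with vanadate, and lyse straight away on ice.

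Look at the controls first. If the faint basal band and Ang1 response return, the blot is working, and only if Ang4 is then flat would I try a range, say 200, 400 and 800 ng/mL. If everything is still blank, suspect the phospho-antibody or detection reagents. Loading an old lysate that worked on the same gel will settle that without costing you another run.

Even a working blot can miss mouse Ang4 on human cells, as it may activate only a small pool of TIE2 at cell junctions. Before calling it inactive, treat confluent cells for an hour, co-stain for phospho-TIE2 Tyr992 and total TIE2, and compare their ratio within junctions against untreated and Ang1 controls.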